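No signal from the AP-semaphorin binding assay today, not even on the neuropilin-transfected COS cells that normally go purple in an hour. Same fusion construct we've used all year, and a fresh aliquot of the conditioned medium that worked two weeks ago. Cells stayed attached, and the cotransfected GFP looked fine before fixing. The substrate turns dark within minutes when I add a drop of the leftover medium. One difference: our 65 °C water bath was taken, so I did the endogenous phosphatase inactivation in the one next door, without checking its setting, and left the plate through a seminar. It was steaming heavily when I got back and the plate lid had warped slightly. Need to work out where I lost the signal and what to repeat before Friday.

I most likely cooked the AP fusion. Placental AP tolerates 65 °C, but heavy steam and a warped lid suggest that bath was far hotter, and the bound probe sat there for a whole seminar. The drop test shows that the unheated enzyme and substrate are fine, and the GFP argues against failed transfection.

I'll put a thermometer in that bath today. To confirm, I can heat some medium there for the same duration and compare it with unheated and 65 °C samples in the drop test. The dead enzyme won't recover, so I'll also transfect fresh COS cells now, including mock wells, to stain in 24 to 48 hours.

For the repeat, I'll bind and fix as usual, then inactivate at a measured 65 °C for our normal time, with a timer. A duplicate on a separate plate will skip heating. It will have more background, but neuropilin wells should still stand out from mock.

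If both plates are blank, the next suspects are the neuropilin DNA, since GFP doesn't prove receptor expression, and a cleaved fusion that retains AP activity. Including wells with a proven plasmid prep and another batch of medium covers both before Friday.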